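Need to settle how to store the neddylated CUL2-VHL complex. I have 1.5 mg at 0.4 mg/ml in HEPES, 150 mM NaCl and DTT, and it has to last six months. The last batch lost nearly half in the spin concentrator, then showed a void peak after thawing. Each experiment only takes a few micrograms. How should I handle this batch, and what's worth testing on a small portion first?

Don't concentrate it. At 0.4 mg/ml, a few micrograms is only about 10 µl, and concentrating may have seeded the last batch's aggregation. I'd add 10% glycerol, snap-freeze single-use aliquots and store them at -80°C, which should cover six months.

Keep the bulk on ice for a day while you test about 150 µg:

1. Prepare three portions: one unfrozen, one frozen with 10% glycerol, and one frozen with 10% glycerol plus 0.01% Tween-20, if your assays tolerate it.
2. Thaw quickly, spin for 10 minutes at about 16,000 g, and compare soluble recovery on a gel.
3. Check the void peak by analytical gel filtration and activity with a short ubiquitylation time course. Choose glycerol alone if it matches the unfrozen sample. If both frozen samples aggregate, try 10% sucrose or 250 mM NaCl.

For the bulk, gently mix four volumes of protein with one of 50% glycerol in matching buffer, adding fresh DTT to 1 mM. This gives about 4.7 ml at 0.32 mg/ml. Freeze 20 µl aliquots (6.4 µg) in low-binding tubes in liquid nitrogen. To avoid filling over 200 tubes, make only as many as you expect to use and freeze the rest in 200 µl reserves.

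Thaw each aliquot in your fingers, move it straight to ice and discard the leftovers.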